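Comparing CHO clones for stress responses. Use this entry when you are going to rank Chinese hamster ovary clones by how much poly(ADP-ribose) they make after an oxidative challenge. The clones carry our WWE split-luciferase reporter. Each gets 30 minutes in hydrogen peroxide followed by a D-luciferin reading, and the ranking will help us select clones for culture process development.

The customary challenge is several hundred micromolar, but that much peroxide can suppress this reporter, so check before ranking hamster clones.

1. Run vehicle and doubling doses across 3–400 µM, because sensitivity differs among cell lines.
2. Treat matched nonbinding R163A reporter cells identically, to look for light changes unrelated to the polymer.
3. Divide by each line's vehicle signal, to remove baseline differences. Accept rises that the mutant lacks.
4. Rank clones at a shared dose on their upward slopes, below any peak, so that suppression is not mistaken for a weak response.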